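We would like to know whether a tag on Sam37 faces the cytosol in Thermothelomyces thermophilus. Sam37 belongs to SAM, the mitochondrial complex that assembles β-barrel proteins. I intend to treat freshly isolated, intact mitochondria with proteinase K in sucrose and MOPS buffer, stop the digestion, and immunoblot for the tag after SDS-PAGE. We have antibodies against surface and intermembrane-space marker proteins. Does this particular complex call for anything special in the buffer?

Your sucrose and MOPS buffer is fine. Special handling applies when T. thermophilus SAM is taken out of the membrane with LMNG or GDN and purified in GDN. Those detergent preparations contain artificial pairs of complexes, and including 200 mM arginine early reduces their share. Your protease acts while SAM is still in its own membrane, and the blot then reads denatured chains, so pairing during purification never enters the experiment.

Divide the mitochondria into equal portions on ice. Leave one untreated and give the others increasing amounts of proteinase K for about 20 minutes. Stop digestion with PMSF, pellet and wash the mitochondria, and heat them promptly in SDS sample buffer. Stopping the enzyme thoroughly matters, because it remains active in SDS.

Probe for the tag and both markers. If the tag disappears along with the surface marker while the intermembrane-space marker survives, it is exposed on the cytosolic side. Go ahead with the buffer you have chosen.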